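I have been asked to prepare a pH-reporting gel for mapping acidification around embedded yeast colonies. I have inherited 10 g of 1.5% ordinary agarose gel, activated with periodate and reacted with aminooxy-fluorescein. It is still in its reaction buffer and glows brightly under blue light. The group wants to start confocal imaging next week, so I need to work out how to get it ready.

My first thought is to change the water until it stops fluorescing. But agarose releases unreacted dye so slowly that roughly half the signal could still be mobile after a week or two. Periodate activates only chain ends, so bound dye is scarce, and a small residue could distort the maps or affect the yeast.

I need to dissolve the polymer, which probably frees the retained dye. My batch allows this because it has no crosslinks, cells or solvent-sensitive ligands. It contains 150 mg of agarose, which sets these volumes. I will exclude light and use solvent-resistant filters.

1. I will filter off the buffer and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. I will dissolve the agarose completely in 20 mL DMSO, allowing about 90 minutes.
3. I will add acetone until no more dense solid forms, filter, rinse with 100 mL acetone and soak overnight in 200 mL acetone.
4. I will filter, rinse with 50 mL water and then 100 mL acetone, air-dry for two days and store it sealed at 4 °C.

The real test is fluorescence recovery after photobleaching. I will dissolve some product in boiling water, cast a 1.5% gel and cover it with water. Focusing the confocal about 100 µm above the glass, I will record the baseline Ipre, bleach a 10 µm spot to I₀ and follow it for about 500 seconds, extending one run to 1–2 hours.

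The plateau of R(t) = [I(t) − I₀]/[Ipre − I₀] estimates the mobile fraction and should be indistinguishable from zero. The evidence for this cleanup is limited, so I will check several spots and reserve a water-washed piece as a positive control. A spot that resists bleaching also suggests free dye. If fluorescence returns, I will dissolve, precipitate and soak again.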